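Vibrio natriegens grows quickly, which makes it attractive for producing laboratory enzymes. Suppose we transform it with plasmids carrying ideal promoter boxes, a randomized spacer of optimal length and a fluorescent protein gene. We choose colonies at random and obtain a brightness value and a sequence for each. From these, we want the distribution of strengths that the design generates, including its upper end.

Let p(x) be the frequency of variant x in the assembled DNA, and s(x) its probability of forming a colony once inside a cell. Its frequency among colonies is

q(x) = p(x)s(x)/S,

where S, the sum of p(x)s(x), is overall survival. Random picking estimates q, which equals p only when survival is uniform. If s is zero for the strongest promoters, no sample size reveals them, although q can look entirely reasonable.

The crucial quantity is therefore S. If N cells take up a plasmid, we expect NS colonies, while a harmless library gives about N. Hence

S ≈ library yield / control yield.

To supply that denominator, build one control with suboptimal spacing and another with the randomized region but no boxes. Keep N comparable by matching DNA amounts and competent cells. Replicate the assemblies to see whether a deficit exceeds ordinary variation.

Summing the first equation over variants carrying a motif gives

frequency among colonies / starting frequency = carrier survival / S.

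Enrichment thus measures a survival advantage, which a motif can confer by weakening transcription. Sequence several dozen clones per library. Estimate starting frequencies from the promoterless control, and compare them with 1/4^k for k specified bases at a fixed position to expose synthesis bias. Contrasting bright and dim survivors misses whatever enrichment they share.

Next, ask what s depends on. Rebuild with weaker translation, recloning the previous best promoter as a reference. Newly appearing stronger promoters implicate protein burden. An unchanged ceiling proves no true maximum, since transcription itself may limit survival. Then fix each enriched motif in an otherwise random library to measure its effect on output.

The algebra is general, but the biological evidence comes from a single E. coli setup. If yield and composition match the controls, take q as p. Otherwise, report the maximum as a lower bound. Repression until measurement, single-copy constructs and unrelated reporters are unproven remedies, acceptable only when both comparisons approach the controls.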